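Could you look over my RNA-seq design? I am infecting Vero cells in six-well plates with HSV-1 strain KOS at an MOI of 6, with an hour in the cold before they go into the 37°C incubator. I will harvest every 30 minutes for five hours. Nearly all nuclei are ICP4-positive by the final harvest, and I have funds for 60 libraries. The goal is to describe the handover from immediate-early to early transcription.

Your cells will probably begin expression hours apart, so each library will blend both sides of that handover. Shortening the entry window is unlikely to rescue it, since much of the scatter seems to develop once genomes are in the nucleus.

The most useful change is to run the infection at 39°C, which compresses onset while hardly moving its median. Also go up to an MOI of about 20. Your present dose reaches almost everyone, but a higher one reduces how far the typical cell trails the leaders.

Keep the hour at 4°C, rocking every 15 minutes, and rinse once in cold PBS. Bring the cells quickly to 39°C with warmed medium, rehearsing with a thermometer in a spare well, and start the clock. Use separate plates for each harvest so the others never cool. Reserve libraries for matching 39°C mocks, as heat alters host transcripts.

The benefit is known mainly from a heat-responsive reporter and is uncertain for late genes. Before sequencing, compare how sharply ICP4-positive nuclei appear at 37°C and 39°C.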